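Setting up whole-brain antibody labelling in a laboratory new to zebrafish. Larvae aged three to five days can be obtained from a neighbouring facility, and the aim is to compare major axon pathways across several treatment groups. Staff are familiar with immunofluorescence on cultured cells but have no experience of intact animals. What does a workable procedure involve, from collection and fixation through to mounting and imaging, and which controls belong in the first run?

Start with whole larvae and mouse anti-acetylated tubulin (clone 6-11B-1), which reliably labels the major pathways. Allow about a week, since everything penetrates much more slowly than in cultured cells. Use one age, ideally three days at first, and 15 to 20 larvae per group. Check animal approval requirements, and ask the facility for unpigmented fish or larvae raised in 0.003% PTU from 24 hours.

Euthanize with buffered tricaine and fix in fresh 4% formaldehyde overnight at 4°C. Wash in PBS with 0.5% Triton X-100. Bleach any pigmented larvae in 3% hydrogen peroxide with 0.5% KOH for about 20 minutes, then wash. Heat in 150 mM Tris, pH 9, at 70°C for 15 minutes, rinse in water, and permeabilize in acetone at -20°C for 20 minutes before washing again.

Block for two hours in wash buffer with 10% goat serum and 1% DMSO. Incubate in primary at 1:500 for two to three days at 4°C, rocking gently. Wash six times for 30 minutes, add fluorescent secondary at 1:500 with DAPI for two days in the dark, and repeat the washes. Change the liquid around the larvae, as transfers cause most losses.

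Step through 25%, 50% and 75% glycerol and mount dorsal side towards a coverslip supported on spacers. Collect confocal stacks at 20x with 1 to 2 µm steps, keeping settings identical and avoiding saturation.

The first run needs a no-primary control, an unstained larva for autofluorescence, and untreated wild types, whose optic chiasm and commissures serve as the positive control. Add vehicle-treated siblings for the comparison, process groups together, score blind, and repeat across three clutches. Record body length, because developmental delay can mimic a tract defect.

Bright skin nerves over a dark brain indicate poor penetration. Try 10 µg/ml proteinase K for 20 to 30 minutes followed by a 20 minute postfix.

If that fails, or the eyes and jaw hide your tracts, isolate brains in bulk. Fix fresh larvae for three hours in 2% trichloroacetic acid in PBS with 1% Triton, wash, and rock in 1 mg/ml collagenase in PBS for 10 to 20 minutes. Wash as soon as they start falling apart, swirl gently to free the brains, and continue from blocking. Pilot the timing and check that your tracts stay intact. This fixative suits tubulin but preserves some other antigens and bright-field detail poorly.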